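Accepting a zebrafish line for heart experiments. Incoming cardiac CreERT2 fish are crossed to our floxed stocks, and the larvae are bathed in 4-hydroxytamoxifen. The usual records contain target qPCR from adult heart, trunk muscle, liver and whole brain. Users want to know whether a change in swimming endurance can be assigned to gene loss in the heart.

1. Treat negative bulk samples cautiously. Losing cells' entire contribution f to a transcript shifts qPCR by −log2(1 − f) cycles, just 0.03 for a 2% share.
2. Cross the exact driver to a fluorescent Cre reporter before selecting PCR samples, because plausible organ lists omit small structures. In mice, Ucp1-CreERT2 can label scattered choroid plexus cells despite unchanged target mRNA in hypothalamus, striatum and peripheral organs other than brown fat. That evidence is limited to qualitative labeling, and each fish line needs its own survey.
3. Match age, dosing and water temperature so the pattern applies. Include Cre-negative siblings for autofluorescence and untreated carriers for leak.
4. Image whole fish, then section them, including the brain ventricles, to find buried cells.
5. Test each labeled site for the deleted target allele, since reporters may recombine more readily.
6. Record exceptions by name, as users of that mouse should name the choroid plexus. If one could affect swimming, confirm with an independent driver.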